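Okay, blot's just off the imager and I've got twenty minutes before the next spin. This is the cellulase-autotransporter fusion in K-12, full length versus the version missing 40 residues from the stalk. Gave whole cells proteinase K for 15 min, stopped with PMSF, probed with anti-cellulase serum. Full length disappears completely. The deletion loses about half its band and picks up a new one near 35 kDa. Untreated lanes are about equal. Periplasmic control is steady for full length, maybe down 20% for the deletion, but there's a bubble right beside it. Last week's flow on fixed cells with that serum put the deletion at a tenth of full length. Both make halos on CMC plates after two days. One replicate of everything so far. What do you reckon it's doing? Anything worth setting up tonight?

I reckon the deletion reaches the surface, but the shorter stalk holds the cellulase too close to the LPS for easy antibody or protease access. That fits half being cut while flow gives only a tenth. The runner-up is stalled translocation, with part of the passenger exposed and the 35 kDa piece protected inside. Third is a leaky envelope letting protease reach periplasmic protein.

Equal untreated bands argue against low expression. The new band contains cellulase epitopes, so it isn't simply bare barrel. I wouldn't trust the 20% beside a bubble, and two-day halos can come from a little lysis.

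In your twenty minutes, start three independent overnights each of full length, deletion and empty vector. If you have samples left, rerun the periplasmic control tonight, or freeze them in sample buffer. Tomorrow I'd do the following.

1. Run a proteinase K time course at 0, 5, 15 and 60 minutes at your usual concentration, with a detergent-lysed control. Continued loss with a steady periplasmic marker favours poor access, while a plateau suggests an internal pool, provided it is digested after lysis. If the marker falls too, reduce induction before interpreting anything.
2. Separate cells from supernatant after digestion and blot both, precipitating the supernatant with TCA. A released 35 kDa fragment suggests an exported, folded core. One that stays with cells and is digested only after lysis favours stalling.
3. Stain live cells for flow, since fixation could worsen marginal access. Look at last week's histograms too, because uniformly dim cells fit masking, whereas a small bright population suggests uneven expression or damage.
4. Compare washed cells, medium and lysate in a short activity assay, ideally with a small soluble substrate your enzyme accepts as well as CMC. A selective loss on CMC would support steric hindrance.

If it looks like masking, replace the missing residues with an unrelated linker of similar length. Rescue would implicate spacing. If that fails, the exported passenger may have an altered fold that hides epitopes even from a polyclonal, while still blotting normally once denatured. That's less likely with the deletion outside the cellulase, but you can check by putting a FLAG tag in both passengers, away from the deletion. Equal tag staining of intact cells would mean the serum is underreporting display. If it looks stalled, try weaker induction at 25°C, then smaller deletions to locate the part needed for export.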